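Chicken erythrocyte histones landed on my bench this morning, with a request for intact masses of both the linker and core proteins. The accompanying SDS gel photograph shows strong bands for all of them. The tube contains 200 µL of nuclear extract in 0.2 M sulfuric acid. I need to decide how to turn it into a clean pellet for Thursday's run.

Histone spectra can record the chemistry of the cleanup. In basic SDS gel eluates, acetone can lose H1 and add +98 Da satellites, probably through base-driven condensation, even on ice. That is when I would switch to about 25% trichloroacetic acid and keep acetone for washing. My sample is in sulfuric acid, however, so the basic conditions are missing. I will precipitate as usual with eight volumes of cold acetone overnight at −20 °C, then spin, wash, dry the pellet and dissolve it in water.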